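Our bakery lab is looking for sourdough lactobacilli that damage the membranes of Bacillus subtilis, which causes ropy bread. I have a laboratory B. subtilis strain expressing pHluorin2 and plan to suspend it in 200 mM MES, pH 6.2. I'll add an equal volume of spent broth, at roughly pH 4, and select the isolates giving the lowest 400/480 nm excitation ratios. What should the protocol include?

A quick ranking could credit isolates with membrane damage, or dismiss them, using wells where the reporter is unreadable. Acidic, lactate-rich broth from a nisin-producing Lactococcus lactis strain erases both pHluorin2 peaks in Listeria innocua despite this buffer, yet still yields a ratio. That finding has not been established for Bacillus, so test your system first.

Halve your sourest producer and non-producer broths. Take one half to pH 6.2 with 1 M NaOH and add equivalent water to the other. Give them 30 minutes with the sensor, beside medium and permeabilized controls, then record excitation scans and well pH.

Troubleshoot if controls misbehave or neutralized spectra collapse. Raw broth is acceptable up to that acid load if it leaves both peaks intact and matches the adjusted half in ratio and pH. Otherwise, neutralize every broth.

During screening, read 520 nm emission and require the signal from 440 nm excitation to fall below the mean of those from 400 and 480 nm. Keep any isolate that misses this requirement and reassay it at pH 6.2.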